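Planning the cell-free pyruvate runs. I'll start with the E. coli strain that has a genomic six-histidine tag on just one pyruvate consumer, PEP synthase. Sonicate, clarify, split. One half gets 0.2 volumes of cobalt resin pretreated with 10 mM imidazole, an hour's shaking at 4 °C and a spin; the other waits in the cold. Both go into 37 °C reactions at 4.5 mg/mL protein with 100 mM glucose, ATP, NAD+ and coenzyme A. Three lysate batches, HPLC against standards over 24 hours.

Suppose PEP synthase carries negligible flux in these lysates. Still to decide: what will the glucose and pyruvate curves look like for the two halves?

The two halves should give essentially the same curves, within batch scatter. Glucose will fall at similar rates, and pyruvate will stay low in both, perhaps with a small early rise before it passes on to lactate, acetate and ethanol.

Removing an enzyme that carries negligible flux spares negligible pyruvate. Lactate dehydrogenase, pyruvate dehydrogenase and any active pyruvate formate-lyase are untagged, so they remain to consume it as before.

Could the resin remove enough untagged protein to separate the curves anyway? It would have to strip out much of a rate-limiting glycolytic enzyme or a major pyruvate consumer. Cobalt resin is fairly selective, the imidazole pretreatment discourages weak binding, and the usual native binders are a small set of histidine-rich or metal-binding proteins. Glycolytic enzymes are abundant and pyruvate has several outlets, so slight losses might nudge the rates but are unlikely to make it pile up. Running both halves at 4.5 mg/mL also corrects for dilution and bulk protein loss. To accumulate pyruvate, I'll need tags on the consumers that actually carry the flux.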